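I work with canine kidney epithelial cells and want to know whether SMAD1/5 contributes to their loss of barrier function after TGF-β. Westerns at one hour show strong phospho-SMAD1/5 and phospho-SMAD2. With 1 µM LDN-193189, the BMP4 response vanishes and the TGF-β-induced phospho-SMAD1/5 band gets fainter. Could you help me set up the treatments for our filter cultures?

The telling detail is that your TGF-β band fades while your BMP4 band vanishes. The drug is active, yet the branch you want to test is still partly on, so an unchanged barrier response would tell you little. Inhibited ACVR1 might continue to bring SMAD1/5 to TGFBR1, though that mechanism is not established.

Before seeding filters, hold LDN-193189 at 1 µM and add SB-431542 at 0.125 and 0.25 µM. SMAD1/5 phosphorylation yields to this TGFBR1 inhibitor more readily than SMAD2 phosphorylation does. Those amounts come from human and mouse mammary lines, so your dog cells may need a wider titration.

Run unstimulated cells alongside TGF-β with vehicle, each drug separately, the mixtures, and 10 µM SB-431542, which shuts down both branches. Confirm that one hour is your peak, and lyse then. Take forward the weakest mixture that gives resting phospho-SMAD1/5 with nearly full phospho-SMAD2. If it protects the barrier, seek confirmation by deleting SMAD1 and SMAD5.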